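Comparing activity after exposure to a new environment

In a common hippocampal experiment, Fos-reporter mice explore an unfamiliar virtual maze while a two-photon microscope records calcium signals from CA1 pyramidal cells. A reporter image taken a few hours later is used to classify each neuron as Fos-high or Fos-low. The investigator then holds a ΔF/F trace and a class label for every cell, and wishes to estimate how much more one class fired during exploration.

An estimate taken straight from the traces will probably place Fos-high firing too low. In slices, induced cells yield smaller calcium transients per action potential, despite resembling their neighbours in kinetics and intrinsic electrophysiology. Uniform processing preserves this bias. Consequently, a Fos-high excess is probably understated, equality suggests more or differently patterned firing, and a deficit is ambiguous.

To measure the bias, image adjacent cells of both classes under current clamp, keeping the experiment's indicator and expression method. Evoke single spikes and bursts of known number, and compare peak, integral and decay at each count. Define g as the high-to-low ratio of integrated ΔF/F per spike. For approximately linear responses:

Firing ratio = (high-to-low ratio of integrated ΔF/F per second)/g.

Propagate the uncertainty in both terms across animals. Also tabulate transient rate, amplitude, duration and integral separately, because Fos-high cells may differ mainly through longer transients, which event counts overlook.

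No standard value of g exists. The slice evidence is narrow and the mechanism unknown, so the effect should not be presumed for other regions, reporters or indicators.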